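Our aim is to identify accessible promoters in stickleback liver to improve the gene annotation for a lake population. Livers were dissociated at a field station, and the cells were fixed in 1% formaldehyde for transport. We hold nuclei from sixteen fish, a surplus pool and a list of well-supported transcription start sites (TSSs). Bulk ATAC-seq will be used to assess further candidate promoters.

We will first tagment replicate aliquots of the surplus pool at 37 °C and 55 °C, for 30 minutes each, followed by identical crosslink reversal. Simply adopting the conventional 37 °C could weaken the signal we need. Although heat reduces TSS enrichment in unfixed nuclei, it can lift it by about half in fixed ones. That expectation rests on limited human cell evidence and may fail in fish liver.

For each library, we will divide the maximum aggregate coverage around known TSSs by the coverage 2 kb away. We will also record promoter coverage, the mitochondrial proportion, m, and the share of nuclear reads within one pooled peak set. A tie on that share will not imply equivalence, because it can stay flat while TSS enrichment improves. Sub-nucleosomal fragment content is unreliable for ranking protocols and will not be used.

If 55 °C improves enrichment affordably, all sixteen fish will receive it, even if enhancer coverage dips. Obtaining N nuclear reads takes at least N/(1 − m) total reads, and we expect m to be higher in the hotter reaction.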